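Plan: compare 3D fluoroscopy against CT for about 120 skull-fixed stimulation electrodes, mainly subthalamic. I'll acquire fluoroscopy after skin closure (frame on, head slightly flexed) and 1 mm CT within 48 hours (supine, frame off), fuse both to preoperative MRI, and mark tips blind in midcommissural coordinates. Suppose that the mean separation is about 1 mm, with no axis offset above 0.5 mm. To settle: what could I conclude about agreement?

Besides modality, the scans differ in timing, head position and the presence of the frame. Intracranial air and brain shift could move a tip between them, since skull fixation anchors only the proximal lead. However, both scans follow closure, and deep targets shift much less than the cortex. Movement is probably submillimetre unless there is substantial air, and it would generally add to the separation. Concealing a large imaging bias would require a coincidentally equal and opposite movement.

The shared MRI and midcommissural coordinates largely cancel from the comparison, but the two fusions and the metal artefacts do not. These plausibly contribute several tenths of a millimetre each, and they are already included in the observed separation. Any error common to both methods stays invisible, which limits claims about true anatomical accuracy but leaves agreement intact.

The supported conclusion is that fluoroscopy and early CT agree to about 1 mm on average, with no mean directional bias above 0.5 mm, close to what CT sampling and fusion allow. That supports fluoroscopy for routine early tip localisation. Per-axis limits of agreement and the proportion exceeding 2 mm should accompany the mean, because individual discrepancies matter in a target as small as the subthalamic nucleus.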